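Dear colleague,

When labelled lipid fails to pass between cells separated by a fine-pored membrane, it is tempting to conclude that they must touch. Yet unfiltered medium from the donors can deliver it, possibly because the membrane was retaining large carriers. An obstacle along the route can make a real process invisible, which brings me to your plan.

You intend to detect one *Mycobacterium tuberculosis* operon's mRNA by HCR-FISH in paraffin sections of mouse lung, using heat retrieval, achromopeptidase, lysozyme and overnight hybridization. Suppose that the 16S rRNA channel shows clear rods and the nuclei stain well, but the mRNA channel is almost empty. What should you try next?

Your probes also have a barrier to cross, and a trickle reveals only the most abundant targets. They are the carriers, and the capsule and mycolic acids, which your enzymes leave largely alone, are probably the membrane. Calling the operon inactive could therefore be wrong.

You cannot bypass this barrier as you could the membrane, and more lysozyme is unlikely to breach it. Peel it from the outside, under RNase inhibition. Use amylase and pullulanase on the capsule for an hour, followed by 1% SDS, proteinase K, achromopeptidase and 2.5 minutes of 0.2 M HCl. Add two recombinant mycolate esterases, TDM hydrolase and lysin B, for two hours. Lysozyme comes next, and only then 15 minutes at 95°C. Experience elsewhere is mixed, so run the old and new treatments on adjacent sections, and judge them by an mRNA known to be expressed.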